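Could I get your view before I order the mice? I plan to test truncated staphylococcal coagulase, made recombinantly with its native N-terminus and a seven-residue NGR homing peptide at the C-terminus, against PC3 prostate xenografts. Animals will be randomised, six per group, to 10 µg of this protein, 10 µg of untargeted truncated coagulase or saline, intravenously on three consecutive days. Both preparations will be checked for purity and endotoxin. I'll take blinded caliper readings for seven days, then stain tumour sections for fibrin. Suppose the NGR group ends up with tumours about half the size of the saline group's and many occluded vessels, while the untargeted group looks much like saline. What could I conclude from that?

You could conclude that adding NGR turns an otherwise ineffective dose of coagulase into one that slows PC3 growth over a week, most likely by clotting tumour vessels. Randomisation and blinding support the size difference, provided it stands clear of the scatter among six mice, and the fibrin-filled vessels fit the intended mechanism.

I did wonder whether the peptide might alter folding or prothrombin activation, so that your proteins differ in potency as well as destination. But coagulase activates prothrombin by inserting its N-terminus into a pocket in the zymogen. You've kept that end native and put just seven residues at the other. Besides, any damage would weaken the NGR protein, which works against the result you describe. To mimic targeting, the tag would have to make it a much better clotting agent, and there's no good reason to expect that.

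The untargeted group shows that coagulase alone isn't enough at this dose, so homing to the tumour vasculature is the reasonable explanation. I'd order the mice.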